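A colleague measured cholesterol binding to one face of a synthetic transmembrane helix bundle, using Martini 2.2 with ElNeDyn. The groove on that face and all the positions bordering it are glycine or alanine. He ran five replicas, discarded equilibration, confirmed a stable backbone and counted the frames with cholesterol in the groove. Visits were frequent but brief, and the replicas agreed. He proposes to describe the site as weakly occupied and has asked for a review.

His reading is reasonable, and the analysis can go forward. With this model, a steady backbone and matching replicas can be misleading when a bulky residue beside a site rotates away from the core into the bilayer. The network does not prevent that motion, and the displaced side chain may obstruct cholesterol or offer it new contacts.

This groove has no residue capable of doing so. It is lined and bordered by glycine and alanine, each represented by a single bead in Martini 2.2. Its shape therefore follows the backbone, which he has already checked. There is no side-chain orientation to track and nothing to gain from a restrained rerun.

For the report, he should give occupied frames divided by total analyzed frames for each replica, followed by the mean and its uncertainty. He should also state the contact cutoff, cholesterol fraction and time discarded. The repeated arrivals and departures indicate that cholesterol had ample access, so he can describe the groove as weakly occupied within this model.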